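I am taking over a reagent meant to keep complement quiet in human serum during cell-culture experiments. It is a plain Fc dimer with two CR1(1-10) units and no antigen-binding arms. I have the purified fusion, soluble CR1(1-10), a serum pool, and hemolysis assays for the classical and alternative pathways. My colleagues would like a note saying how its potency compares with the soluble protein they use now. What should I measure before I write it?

The tempting answer is that two units mean double the potency, but I know of a close relative for which that fails. In human serum in vitro, fusions of the anti-C3d antibody 3d8b with two CR1(1-10) units are roughly 6 to 12 times as potent per mole as the monomer in alternative-pathway assays. They inhibit the classical pathway potently, yet without that large gain. Counting domains undersells them in one pathway, and borrowing the alternative-pathway figure oversells them in the other.

My protein doesn't bind C3d through an antibody, and it isn't established that the pattern extends to untargeted fusions. The extra gain probably comes from two tethered units binding C3b together, but C3d binding or the scaffold could provide part of it. So I'll measure my own ratios, as follows.

1. I'll convert both stocks to molar concentrations of intact protein. One Fc dimer counts as one molecule.
2. I'll titrate fusion and monomer side by side in the alternative-pathway assay, with the same serum pool, dilution and incubation. The series will go low enough to catch a gain well above twofold.
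3. I'll repeat the paired titration in the classical assay, again keeping serum conditions identical for the two proteins.
4. I'll fit all four curves and read off their half-maximal inhibitory concentrations.
5. For each pathway, I'll calculate monomer IC50 divided by fusion IC50. A value above one means that the fusion is more potent per mole.
6. I'll compare those two ratios. Comparing only the fusion's two IC50 values would mix its advantage with the differences between the assays themselves.

If the ratios differ, whatever the cause, I'll first try giving each pathway an expectation based on its own ratio. My note will have one line for the alternative pathway and one for the classical, each with its measured ratio and serum conditions.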